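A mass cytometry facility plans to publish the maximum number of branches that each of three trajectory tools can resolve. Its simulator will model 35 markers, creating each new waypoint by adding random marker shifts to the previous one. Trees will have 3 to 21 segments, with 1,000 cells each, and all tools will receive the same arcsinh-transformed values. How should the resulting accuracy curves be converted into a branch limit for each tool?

Differences in preprocessing often spoil such comparisons, but here every tool starts from the same transformed data.

Notice instead that the test objects grow by a purely local rule. Each piece is positioned relative to its predecessor, without regard to anything else. A structure assembled this way may double back, and the opportunities increase with its size. The recorded connections then cease to describe which observations are close.

Here, random marker shifts could bring a terminal population alongside an unrelated progenitor. A tool that connected them would be scored as failing, and its published limit would be too low. Whether this occurs appreciably with 35 markers and these shifts has to be checked, and the most affected tool can't be named in advance.

The grounds for suspicion come from RNA simulation. Splatter's paths mode also proceeds from waypoint to waypoint, and its non-adjacent segments short-circuit more often as bifurcations are added, harming some methods far more than others. The facility should therefore assess separation before fitting any limit. One plausible, unvalidated statistic is the fraction of nearest-neighbour edges between segments that share no branchpoint, computed across all 35 markers and again in each embedding. Only tree sizes where such edges are rare should enter the main curves. A limit should be published only if it recurs with a differently constructed simulator, checked likewise and run at 1,000 cells per segment.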